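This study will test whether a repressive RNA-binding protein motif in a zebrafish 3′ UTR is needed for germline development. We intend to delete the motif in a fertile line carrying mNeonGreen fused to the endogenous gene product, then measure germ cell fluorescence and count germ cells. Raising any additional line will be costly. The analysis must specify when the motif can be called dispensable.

C-terminal GFP on worm LIN-28 hides a moderate overexpression defect while leaving the parent outwardly normal. If our fusion does likewise, normal counts would mislead us.

We will first compare a direct target of the protein between tagged and untagged parents. Expression will be mutant fluorescence divided by tagged-parent fluorescence in stage-matched germ cells. Either a target shift, even below twofold, or a normal-looking tagged mutant will trigger the identical deletion in untagged fish. We will call the motif dispensable for germ cell number only if those fish match their untagged parent line.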